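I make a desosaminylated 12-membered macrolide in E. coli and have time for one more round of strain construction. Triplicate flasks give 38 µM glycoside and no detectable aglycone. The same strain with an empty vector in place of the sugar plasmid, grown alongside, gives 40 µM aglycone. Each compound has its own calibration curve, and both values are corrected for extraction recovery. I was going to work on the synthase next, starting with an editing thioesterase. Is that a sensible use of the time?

Yes, go ahead with the synthase.

There is a circumstance in which a clean glycoside peak would mislead you. Installing a TDP-deoxysugar pathway can sharply depress total polyketide production, so that the little aglycone still made is all converted. Deleting the host pathways that compete for the sugar precursor can then pay far better than synthase work. The sign of this is a molar output well below that of a matched strain without the sugar genes.

Your empty-vector flasks settle the matter. Glycoside plus leftover aglycone, divided by the control's aglycone, is (38 + 0)/40, or 0.95. Your cells make essentially as much polyketide with the sugar pathway as without it, so there is no lost output to recover. To get more glycoside, you need more aglycone.

Try the editing thioesterase at a few expression levels, and expect a modest gain. Compare each construct with its parent in biological triplicate, and keep whichever gives the highest absolute glycoside titre. Continue measuring aglycone too, so you can see whether glycosylation keeps pace.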